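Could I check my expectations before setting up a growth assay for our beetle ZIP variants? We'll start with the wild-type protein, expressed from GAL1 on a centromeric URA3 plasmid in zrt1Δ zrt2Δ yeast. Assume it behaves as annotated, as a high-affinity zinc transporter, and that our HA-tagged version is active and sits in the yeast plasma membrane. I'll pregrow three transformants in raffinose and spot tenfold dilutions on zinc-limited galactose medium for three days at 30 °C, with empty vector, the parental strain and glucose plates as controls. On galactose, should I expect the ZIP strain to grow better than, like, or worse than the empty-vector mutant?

Your forecast depends on whether zinc uptake is what limits growth on those plates. Without Zrt1 and Zrt2, yeast relies on weaker routes such as Fet4, which supply little zinc when its free concentration is low. An active, high-affinity importer at the plasma membrane restores the missing step. Animal ZIPs can fail in yeast through poor folding or trafficking, but your assumptions exclude those failures.

The ZIP strain will also be making a foreign membrane protein from a strong promoter, a cost the empty vector does not impose. That could slow it where zinc is plentiful. Here, however, the comparison is with cells starved of an essential metal, and a centromeric plasmid keeps the gene dosage modest, so the benefit should comfortably outweigh the burden. Zinc overload is similarly unlikely. Although GAL1 will not shut off as zinc accumulates, the external supply is low and vacuolar storage remains intact.

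Carryover from the preculture could let the empty-vector cells divide a few times on stored zinc, especially in the densest spots. Both strains should start with similar reserves, though, because raffinose leaves GAL1 largely uninduced, and the dilute spots need enough divisions to exhaust them. Raffinose also avoids glucose repression, so induction should take only a small part of your three days. Galactose itself supports slower growth than glucose, but that applies to both strains on the same plate, and the parental strain will show what the medium can support.

You should expect the ZIP strain to grow better than the empty-vector mutant on zinc-limited galactose, with larger colonies and visible growth further along the dilution series, though it may not match the parent. On zinc-limited glucose, the two mutant strains should look about equally poor because the transporter is repressed. Given your assumptions, I am confident about the direction and less sure how many dilution steps will separate them. Three transformants and the controls you list are enough, so set it up as planned.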